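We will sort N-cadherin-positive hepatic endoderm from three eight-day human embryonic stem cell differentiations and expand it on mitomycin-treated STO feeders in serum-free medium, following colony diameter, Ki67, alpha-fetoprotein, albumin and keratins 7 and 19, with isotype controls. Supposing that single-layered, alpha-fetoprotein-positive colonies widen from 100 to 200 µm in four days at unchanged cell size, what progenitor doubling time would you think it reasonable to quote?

In a single-layered colony with unchanged cell size, cell number is proportional to area. Doubling the diameter from 100 to 200 µm quadruples the area, which represents two population doublings in four days.

That rate belongs to the progenitors only if the colonies come from the sorted human cells, so one might wonder about STO cells escaping mitomycin arrest. However, STO cells are fibroblasts, and survivors would grow as spreading, spindle-shaped cells without alpha-fetoprotein. To explain these colonies, they would have to both escape arrest and acquire a hepatic marker. With alpha-fetoprotein staining checked against isotype controls, and albumin and keratins followed alongside it, feeder outgrowth is not a credible explanation.

Ki67 staining will give supporting evidence of division within the colonies. The diameter calculation measures net growth, including any cell loss, which is what a population doubling time should describe. It is reasonable to quote a progenitor doubling time of about two days, or roughly 48 hours, estimated from colony area over this four-day interval.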